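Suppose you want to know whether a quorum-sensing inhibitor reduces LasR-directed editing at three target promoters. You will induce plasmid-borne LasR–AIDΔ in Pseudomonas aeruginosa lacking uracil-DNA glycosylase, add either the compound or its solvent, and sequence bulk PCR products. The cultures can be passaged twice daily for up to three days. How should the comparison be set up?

**How does the signal arise?** LasR brings the deaminase to its promoters, where it leaves heritable edits. Bulk sequencing reports the fraction of copies that are edited at harvest.

**Would three days give more signal than one?** No. In this strain, editing by this fusion peaks at about 24 h and is lower after further passaging with inducer. Waiting weakens the solvent control's signal, leaving less room to detect inhibition.

**When should you collect the cells?** Collect both treated and control cultures at 24 h, after two 12 h rounds of growth.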